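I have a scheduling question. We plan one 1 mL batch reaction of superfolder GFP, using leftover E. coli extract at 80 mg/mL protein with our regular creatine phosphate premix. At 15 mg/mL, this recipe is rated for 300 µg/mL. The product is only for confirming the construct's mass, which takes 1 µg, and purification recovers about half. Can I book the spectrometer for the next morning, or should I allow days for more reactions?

You are taking a recipe far beyond the extract level it was balanced for, and that can reduce output. Dense E. coli reactions do best with two to three times the usual nucleoside triphosphates, and on the regular amount you may well lose about 80% of the yield.

For that to upset your schedule, though, it would have to leave you short of sample. A fifth of 300 µg is 60 µg, or 30 µg after purification. Even a further tenfold shortfall would leave three times what you need, and the protein's mass doesn't depend on how much is made.

Book the next morning. Run the single reaction with your regular premix, purify as usual, and submit your microgram.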